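A neuroscientist might expect a neuron's response to flickering bars to reveal why it prefers one direction of motion. But every bar stimulates many overlapping inputs. Differences in their spatial shapes, which models say can create the preference, get buried in the sum.

Now consider a plant given a virus resistance gene. It may stay much greener yet curl as badly as ever, so an overall severity grade barely credits the gene. Both measurements combine parts, and lose the part that matters.

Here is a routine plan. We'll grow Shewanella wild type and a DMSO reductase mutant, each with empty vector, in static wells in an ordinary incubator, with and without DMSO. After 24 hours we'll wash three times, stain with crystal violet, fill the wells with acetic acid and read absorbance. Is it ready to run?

Notice that filling the well performs an addition, just as the neuron does. One term is the film on the bottom, where oxygen is scarce and DMSO promotes attachment. That's our leaf colour. The other is the ring at the waterline, our stubborn curling. You couldn't deduce this, but an empty plasmid can make that ring heavy enough to conceal a twofold effect. We might then announce that the reductase is irrelevant.

So make two changes before running it. Add wild type and mutant with no plasmid, each with and without DMSO, to test the gene free of any vector effect. Then stop after staining and drying, photograph from the side and below, and give ring and bottom their own scores. If the ring dominates, measure the DMSO response from the bottom images.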